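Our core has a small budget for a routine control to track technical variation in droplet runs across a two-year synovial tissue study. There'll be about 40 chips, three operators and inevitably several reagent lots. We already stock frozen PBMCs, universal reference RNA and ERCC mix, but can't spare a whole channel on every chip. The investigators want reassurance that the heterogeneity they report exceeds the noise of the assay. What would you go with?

I'd spike single-donor frozen PBMCs into one sample channel per chip, aiming for 300 to 500 recovered cells. Unlike reference RNA or ERCCs, they undergo cell capture and lysis.

- Bank about 60 single-use vials from one draw and standardise the thaw.
- Identify them by genotype with Vireo or souporcell, since synovium has its own immune cells. Hashtagging also works but adds a library.
- Track depth-matched UMIs, mitochondrial fraction and pseudobulk expression per cell type against operator and lot.
- Calculate a Poisson noise floor using each cell's total UMIs, since ERCCs in droplets can be much noisier than endogenous genes. This may not hold everywhere, so check both against Poisson in one channel of reference RNA plus ERCCs.

PBMCs miss dissociation effects and don't represent fibroblasts, so also split three or four synovial specimens before digestion across operators and lots. Reported differences should exceed those between splits, and cell states should recur across donors. Balance study groups across chips, because no control rescues a confounded design.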